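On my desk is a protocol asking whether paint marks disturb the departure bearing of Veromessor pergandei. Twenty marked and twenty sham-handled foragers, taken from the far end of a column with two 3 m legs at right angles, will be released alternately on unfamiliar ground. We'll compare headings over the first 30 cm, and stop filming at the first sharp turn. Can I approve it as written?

Stopping at a turn catches my eye, because after a route with a corner, a turn needn't mean that navigation has ended. These ants can pick up the second leg's bearing away from their trail, probably by path integration. Anyone timing the start of search from that moment could be a segment early.

For that to hurt us, though, our result would have to depend on what the turn means or what follows it. We only want the departure bearing. Even an early switch, at around 40% of the leg, comes at 1.2 m, long after our 30 cm measurement is complete. The ants may well go on to retrace, and the comparison will be unchanged.

I'll approve it, with filming stopped as planned and a two-sample circular test on the initial headings.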